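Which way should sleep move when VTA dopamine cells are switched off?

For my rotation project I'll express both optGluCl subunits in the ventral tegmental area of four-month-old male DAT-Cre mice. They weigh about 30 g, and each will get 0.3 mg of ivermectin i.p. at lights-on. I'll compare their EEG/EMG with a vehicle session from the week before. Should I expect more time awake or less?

Read at face value, your comparison could make wake-promoting neurons look irrelevant or even sleep-promoting. Your dose works out to 10 mg/kg, which increases wakefulness and reduces NREM and REM in male DAT-Cre mice that have no functional GluCl at all. Silencing these cells reduces wakefulness, so you would be measuring a mixture of opposing effects.

Use 5 mg/kg, or 0.15 mg for a 30 g mouse. With dosing at lights-on, expect less time awake in the dark phase on days two to four.

Also prepare mice with the β virus only, and screen the dose in them after a 24-hour baseline. Expect no detectable change over 48 hours, but your phenotype outlasts that window. Give both groups vehicle and then ivermectin, at equal volume and clock time, and record four days each time. If the controls look unchanged, make sure their confidence intervals exclude an effect as large as yours.

Report the two-subunit group's drug-minus-vehicle difference minus the controls' difference, together with the group × treatment interaction.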